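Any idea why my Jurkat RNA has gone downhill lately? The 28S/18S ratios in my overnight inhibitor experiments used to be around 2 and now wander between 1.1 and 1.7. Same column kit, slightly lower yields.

My first guess is that more of your cells are dying before you lyse them. Jurkats go into apoptosis readily, which cleaves 28S preferentially and lowers yield. Check the vehicle lanes in your recent runs first. If they are still near 2, suspect the treatment, such as a new inhibitor stock or a longer incubation. If they have fallen too, suspect the culture, followed by the extraction and then the measurement.

For the culture, look for viability above about 90 to 95% before dosing, and check again at harvest, ideally with annexin V because trypan blue misses early apoptosis. Seed at around 300,000 to 400,000 per ml so they stay below a million overnight, and keep DMSO at 0.1% or less. Test for mycoplasma, check whether the serum lot changed, and thaw an early vial if they have been growing for more than two months. If only treated cells suffer, try fresh inhibitor, a lower dose or a six-hour harvest.

For the extraction, the usual culprits are pellets left waiting and old reducing agent. Spin at 300 g for five minutes, remove all the medium, loosen the pellet and lyse immediately. Add fresh beta-mercaptoethanol if your kit uses it, typically 10 µl per ml, homogenise thoroughly and stay at or below five million cells per column. Replace the elution water too.

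One run should separate these possibilities. Extract healthy untreated cells with both your current reagents and fresh ones, alongside overnight vehicle and inhibitor samples, then run them with an old RNA that scored 2. If the old RNA also looks poor, suspect the run or storage. If fresh reagents restore the ratio, replace yours. If only the overnight samples are poor, it is the assay conditions. If all the new preps are poor, start again from a new vial.

Look at the traces before discarding anything. The ratio is noisy, and samples with sharp peaks, a flat baseline and a RIN above 8 are usually fine.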